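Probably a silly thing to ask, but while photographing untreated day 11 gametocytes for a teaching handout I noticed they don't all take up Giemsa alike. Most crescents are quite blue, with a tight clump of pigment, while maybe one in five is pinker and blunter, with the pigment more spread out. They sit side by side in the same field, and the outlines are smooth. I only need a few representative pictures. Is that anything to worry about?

No, that sounds like normal females and males. Females are the bluer crescents with compact pigment, because they are packed with ribosomes. Males are pinker and blunter, with more diffuse chromatin and scattered pigment. One male in five is an ordinary ratio for P. falciparum, and by day 11 the difference is becoming easy to see.

For the handout, a field with both side by side is ideal, since it shows students that the colour difference isn't uneven staining. Choose a thin part of the smear, use the 100x oil objective, set the white balance on a clear patch, and label one of each with a scale bar alongside.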